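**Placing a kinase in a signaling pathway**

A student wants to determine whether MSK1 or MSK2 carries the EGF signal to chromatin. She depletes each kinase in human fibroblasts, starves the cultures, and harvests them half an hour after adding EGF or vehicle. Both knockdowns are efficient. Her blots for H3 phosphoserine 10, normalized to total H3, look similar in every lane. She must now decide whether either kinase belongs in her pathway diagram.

Even the control cells show no induction, so these blots cannot exclude either kinase. In starved fibroblasts, EGF detectably increases serine-10 phosphorylation on tails carrying dimethylated lysine 9, which blocks many conventional antibodies. She should run parallel blots for conventional H3S10ph and H3K9me2S10ph, first verifying that the latter antibody binds only the doubly modified peptide. For each mark, she divides the H3-normalized signal by its vehicle mean and asks which knockdown removes the increase. MSK2 is the expected answer, but laboratories' findings vary, so she must first confirm induction in her controls.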